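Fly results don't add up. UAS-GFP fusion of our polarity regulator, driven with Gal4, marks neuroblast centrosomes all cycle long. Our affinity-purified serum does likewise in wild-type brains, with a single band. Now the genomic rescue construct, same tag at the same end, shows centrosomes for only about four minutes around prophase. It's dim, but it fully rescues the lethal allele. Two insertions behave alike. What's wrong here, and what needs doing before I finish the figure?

Probably nothing is wrong with the construct. I'd favour its timing, since it rescues and two insertions agree. Gal4 overexpression can make a transient centrosomal protein look permanent, and even a purified, single-band serum might cross-react with a similarly sized permanent component. Their agreement therefore validates neither. Still, your dim signal could be hiding a faint pool.

- Stain rescued mutant brains with anti-GFP and a centriole marker such as Asterless. The mutant background removes competition from untagged protein, and signal throughout the cycle would mean live imaging was missing it.
- Test the serum on protein-null clones or RNAi neuroblasts. Persistent centrosome staining despite good depletion points to cross-reactivity.
- Image live in the mutant with two transgene copies and red tubulin for timing, and quantify centrosomal over cytoplasmic intensity through the cycle. If it's too dim, use a brighter tag such as tandem mNeonGreen, ideally knocked in, rather than stronger expression.

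If anti-GFP stays prophase-only and the serum fails, lead with the rescue construct, writing "not detectable" rather than "absent" for other stages. If both show persistent, specific staining, report continuous localisation with a prophase peak.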